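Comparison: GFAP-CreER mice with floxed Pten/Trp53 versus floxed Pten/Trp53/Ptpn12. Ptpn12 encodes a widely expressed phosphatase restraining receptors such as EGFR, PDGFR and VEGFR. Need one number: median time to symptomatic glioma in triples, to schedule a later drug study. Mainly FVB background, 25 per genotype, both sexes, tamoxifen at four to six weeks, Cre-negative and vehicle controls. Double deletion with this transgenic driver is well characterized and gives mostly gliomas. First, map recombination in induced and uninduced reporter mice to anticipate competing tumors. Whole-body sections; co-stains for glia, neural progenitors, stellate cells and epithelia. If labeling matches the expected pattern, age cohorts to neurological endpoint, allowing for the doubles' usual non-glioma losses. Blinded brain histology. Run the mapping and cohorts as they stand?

I need a median time to glioma in the triples, so enough of them must survive other disease to develop one. Twenty-five should give a scheduling estimate if losses resemble those in the doubles. Tamoxifen toxicity and induction-independent disease are covered by the Cre-negative and vehicle controls, and leak by the uninduced reporters. FVB mice can have seizures that mimic a neurological endpoint, but blinded histology will separate those from gliomas.

That leaves the driver. It was chosen for glia, but it deletes wherever the transgene is expressed. The doubles tell me only where losing Pten and Trp53 is enough to cause a tumor. A recombined population could be silent in them and become tumorigenic once Ptpn12 goes too, so I can't simply borrow their loss rate.

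Which cells would worry me? Ptpn12 restrains VEGFR and PDGFR as well as EGFR, which points to endothelium and mural cells, where Pten and p53 loss could already favor growth. Vascular tumors could bleed and kill before gliomas become symptomatic. I don't know that this driver reaches those cells, but the mapping is meant to find that out.

Would it? Whole-body sections would contain the signal, yet none of the co-stains is aimed at vessels. Astrocyte endfeet wrap brain capillaries, and stellate cells lie against liver sinusoids, so sparse vascular labeling could easily pass as the expected pattern. I could approve the map and still lose too many triples to estimate the median. Brain histology alone wouldn't explain those deaths, and the months would already be spent. Resolving this on sections I'm already cutting costs little.

I'll add a vascular co-stain to the reporter mapping, using nuclear ERG with CD31 for endothelium and a mural marker, read at single-cell resolution in brain and peripheral organs. If vessel cells are unlabeled, I'll age the cohorts as planned. If they are labeled, I'll first follow a small group of triples with full necropsy before committing to this driver.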